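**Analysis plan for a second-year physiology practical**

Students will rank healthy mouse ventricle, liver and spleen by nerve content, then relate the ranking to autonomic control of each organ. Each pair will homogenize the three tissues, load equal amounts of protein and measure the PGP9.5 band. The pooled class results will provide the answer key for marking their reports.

Bands will be recorded as total UCHL1 (PGP9.5), since cardiomyocytes make most of the heart's signal and a ranking would count that muscle as nerve. Liver and spleen might have non-neuronal sources too. Demonstrators will therefore stain sections of all three for PGP9.5 and a marker of the surrounding cells, using troponin T for heart, with isotype controls and constant exposure. We will pilot tyrosine hydroxylase-positive fiber area per tissue area, excluding myocyte signal, as the measure of sympathetic supply. The answer key will rest on visible fibers.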